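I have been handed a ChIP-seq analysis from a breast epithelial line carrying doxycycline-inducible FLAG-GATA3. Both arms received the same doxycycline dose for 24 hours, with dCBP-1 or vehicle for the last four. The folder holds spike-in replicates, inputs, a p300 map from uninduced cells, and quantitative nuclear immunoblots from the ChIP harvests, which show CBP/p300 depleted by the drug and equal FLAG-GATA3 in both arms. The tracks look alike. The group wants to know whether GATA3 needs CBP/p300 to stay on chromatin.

Can I take similar tracks at face value? I could not if the degrader had raised transgene expression, which even a short treatment can do. Below saturation, ChIP signal is roughly abundance multiplied by binding per molecule, so extra protein could conceal weaker binding, and spike-ins would not correct it. I would then have to titrate doxycycline separately in each arm and repeat the ChIP.

Here, though, nuclear FLAG-GATA3 was quantified in the very harvests used for ChIP, and it is equal. There is no extra protein to conceal anything, so the doses stand and I can run the ordinary analysis.

1. I will align reads to the sample and spike-in genomes, filter all libraries alike, and check enrichment over input and agreement between replicates.
2. I will call peaks and merge them into one common set, so that both arms are measured over identical regions.
3. I will count reads in those regions and scale each sample by its spike-in recovery.
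4. I will use the uninduced p300 map to divide the regions into cofactor-rich and cofactor-poor groups.
5. I will estimate the degrader-to-vehicle signal ratio, with its uncertainty, separately for each group. This matters most, because a loss confined to p300-rich sites could disappear in an overall average. Peak counts would not settle the question.
6. I will suggest corroboration with a catalytic inhibitor, accompanied by its own abundance measurement.

If signal holds at the p300-rich sites, I will report that CBP/p300 is largely dispensable for maintaining GATA3 occupancy over those four hours. If it falls there, I will report that CBP/p300 contributes at those sites. Either statement concerns maintenance, since GATA3 had time to bind before the drug arrived. The immunoblots will go beside the ChIP figure.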